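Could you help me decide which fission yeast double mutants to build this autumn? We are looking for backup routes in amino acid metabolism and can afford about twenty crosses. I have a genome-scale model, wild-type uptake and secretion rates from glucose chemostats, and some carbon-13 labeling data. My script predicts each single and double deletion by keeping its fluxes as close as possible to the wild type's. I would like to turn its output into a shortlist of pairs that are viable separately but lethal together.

Recompute the predictions before choosing crosses, because this could change your shortlist substantially. Your distance depends on how each equation happens to be written. Multiplying a reaction's coefficients by a constant divides its flux by that constant, making it cheaper to adjust. Equivalent models can then disagree about viability, and the discrepancies build up in double deletions. Minimization of Metabolites Balance (MiMBl) compares metabolite production instead, so the constant cancels.

1. Fit the wild-type reference w using your labeling data as well as the exchange rates, which rarely fix internal fluxes alone.
2. Split reversible reactions into two nonnegative directions, both in w and in the stoichiometric matrix S.
3. Define turnover as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ for every intracellular metabolite, cofactors included.
4. For each mutant, minimize Σₘ(pₘ + nₘ), subject to tₘ(v) − pₘ + nₘ = tₘ(w), nonnegative pₘ and nₘ, Sv = 0, your bounds, and zero flux through disabled reactions.
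5. Fix that optimum and break ties by minimizing Σ|vᵢ − wᵢ|/|wᵢ| over reactions with nonzero wᵢ. Take growth from the biomass flux.
6. Inspect reactions running both ways at once, since they can fake turnover. Add binary direction variables if needed.
7. Minimize and maximize growth at the optimal distance, and flag mutants whose range straddles your viability cutoff.
8. Multiply a few equations by ten, dividing their bounds and reference fluxes by ten. Growth and distance should not move.
9. Repeat with other references that fit equally well, since a sizable minority of calls may change.

Favor pairs whose singles grow and whose double fails across references. Run growth-maximizing flux balance analysis too, as it may offer fewer but more reliable candidates. Expect both methods to miss most real interactions. Evidence for MiMBl's accuracy is thin, so test a few pairs before committing the whole budget.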